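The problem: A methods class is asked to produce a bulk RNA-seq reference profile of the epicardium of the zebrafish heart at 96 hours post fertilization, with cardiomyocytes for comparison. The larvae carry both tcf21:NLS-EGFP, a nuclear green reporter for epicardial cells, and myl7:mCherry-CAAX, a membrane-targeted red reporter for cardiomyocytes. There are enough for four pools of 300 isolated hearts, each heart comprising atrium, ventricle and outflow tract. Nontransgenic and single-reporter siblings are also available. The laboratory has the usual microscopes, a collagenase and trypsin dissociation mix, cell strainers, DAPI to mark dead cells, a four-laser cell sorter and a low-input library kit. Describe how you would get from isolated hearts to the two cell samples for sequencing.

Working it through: My first thought is to dissociate, sort live green-only and red-only cells, and discard double positives as doublets. That logic suits cells that separate cleanly, as blood cells do, and assumes each colour stays with its owner. Does it here?

At this stage, as I know the anatomy, the epicardium is a sparse, thin sheet pressed against the myocardium. The red label sits in the very membrane that dissociation pulls it away from. Epicardial cells could therefore retain red scraps while remaining single, healthy cells. A strict red-negative gate might discard many of them, perhaps favouring those from the outflow tract, which has little myocardium beneath it. With probably only tens of epicardial cells per heart, I would risk both yield and representativeness. Yet accepting every double positive would admit whole cardiomyocytes and their abundant RNA.

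Spectral spillover worries me less, since these fluorophores separate well and the siblings provide controls. Free green nuclei should take up DAPI and be excluded. But green-only siblings cannot show where genuine epicardial cells fall in the red channel, because they have no red membrane to acquire. I consider that transfer a real risk of unknown size, and a microscope can distinguish a red speck from an attached cell.

I would keep the four pools separate, digest each in collagenase and trypsin with gentle pipetting, quench with cold serum-containing buffer, strain and add DAPI. Siblings would set background and compensation, followed by gates for live singlets.

Before collecting, I would sort a small portion of green events from the negative, dim and bright red ranges onto a slide. Single cells with a green nucleus and only red patches would count as epicardial, while events including a red-outlined cell body would be rejected. That inspection would fix the red boundary for every pool.

The epicardial sample would then be live green singlets, including the red-dim ones verified by eye, and the cardiomyocyte sample would be bright red, green-negative, cell-sized singlets. Both would go directly into lysis buffer in similar numbers, giving four pairs of low-input libraries.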